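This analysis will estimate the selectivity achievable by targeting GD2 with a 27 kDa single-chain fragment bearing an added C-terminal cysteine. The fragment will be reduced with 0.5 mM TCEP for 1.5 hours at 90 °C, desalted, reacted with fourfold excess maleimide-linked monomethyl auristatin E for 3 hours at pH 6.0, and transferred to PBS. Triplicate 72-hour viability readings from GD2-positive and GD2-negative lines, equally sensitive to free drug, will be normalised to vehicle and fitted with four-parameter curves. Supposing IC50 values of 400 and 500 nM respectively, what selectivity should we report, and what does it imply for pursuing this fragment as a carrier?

Dividing 500 by 400 gives us 1.25-fold selectivity. Suppose we drop the fragment on that basis and later learn that it was a good carrier. What could we have missed? The vehicle wells, curve fits and matched sensitivity to free drug would all look fine, because none of them checks whether the conjugate still binds GD2.

Working backwards, we reach the coupling. Could the drug obstruct the binding site? On a folded fragment, a C-terminal cysteine is normally well away from the binding loops, so that is unlikely to erase targeting.

One step earlier, though, we have 90 minutes at 90 °C in TCEP. Typical single-chain fragments unfold at roughly 50 to 70 °C. Unfolding exposes the buried disulfide in each variable domain to reduction, and we should expect aggregation as well. Maleimide can then cap the freed structural cysteines, preventing those disulfides from reforming. We could even measure respectable drug loading on inactive protein. Only an exceptionally stable fragment would survive, and we have no evidence that this is one. Similar killing of both lines at hundreds of nanomolar fits nonspecific uptake or released or residual drug.

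We should therefore report a ratio of 1.25, meaning no demonstrated selectivity for this preparation, and draw no conclusion about the fragment as a carrier. The reduction most likely destroyed its binding. We should check whether 90 °C is a transcription error, reduce at about room temperature, and confirm that the product is monomeric, carries about one drug per fragment and binds GD2 comparably to untreated fragment. Then we can repeat the viability comparison and decide.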